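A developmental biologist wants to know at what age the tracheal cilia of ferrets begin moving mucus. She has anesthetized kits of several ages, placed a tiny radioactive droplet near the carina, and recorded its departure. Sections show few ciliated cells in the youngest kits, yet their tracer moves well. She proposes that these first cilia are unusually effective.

**1. Does the movement support her proposal?**

It does not, because the kits were breathing. Exhaled air carries mucus mouthward, and in mice it can sustain around 80% of normal clearance without any ciliary beating. This share cannot be deducted as a constant, since it shrinks when cilia work.

**2. How should she isolate the cilia's contribution?**

She should euthanize each kit by anesthetic overdose, confirm death, and immediately deposit tracer into the intact airway, keeping the body level at 37°C. Imaging starts within about 30 seconds and lasts 15 minutes. She then plots 100 × (1 − remaining counts/initial counts) and compares early slopes across ages. Ciliary transport should persist, while transport by airflow disappears.

**3. What must she verify?**

Findings differ among laboratories, and evidence in ferrets is thin. She should confirm that older, well-ciliated animals retain most of their live rate and that animals stripped of ciliated cells clear almost nothing after death. Intermediate slopes may not be proportional to ciliary function.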